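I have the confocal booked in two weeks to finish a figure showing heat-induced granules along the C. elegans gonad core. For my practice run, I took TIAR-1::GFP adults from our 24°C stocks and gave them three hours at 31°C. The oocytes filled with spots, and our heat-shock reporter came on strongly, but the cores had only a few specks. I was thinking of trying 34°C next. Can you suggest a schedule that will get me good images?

Stay with 31°C and change how the worms grow up. Life at 24°C leaves the core largely unable to produce big granules under this treatment, while sparing both responses you saw.

This week, establish the strain at a measured 20°C and inspect the offspring's fluorescence. If it disappears, arrange CGH-1 staining or obtain a line tagged at the native locus. Simply cooling adults overnight is not known to restore the response.

Then rehearse with offspring from both incubators. The rearing effect is documented by only one lab, so this is a worthwhile check. Large granules should be the rule after growth at 20°C and the exception after 24°C. If both groups fail, verify the tiar-1 genotype.

About three days before your booking, put L1s hatched at 20°C onto food at that temperature. Collect mid-L4s roughly two days later. After a further 18–20 hours at 20°C, seal their seeded plates and start the three-hour bath, timing it to end as your session begins. Bring unheated siblings for comparison, and photograph the heated worms first, before their granules disperse.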